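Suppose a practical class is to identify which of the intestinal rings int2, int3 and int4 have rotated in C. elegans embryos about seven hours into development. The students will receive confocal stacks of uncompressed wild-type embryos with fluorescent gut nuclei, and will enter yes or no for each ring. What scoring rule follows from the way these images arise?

Each of these rings begins as a left cell and a right cell, with one nucleus apiece. Seen along the gut, the line joining the nuclei therefore starts roughly horizontal. Rotation moves the cells about a quarter turn, leaving one dorsal and one ventral. If the nuclei travel with their cells, the line ends roughly vertical.

Reading rotation from that line requires nuclear position to reflect cell position. This can fail in unc-6, unc-40 and madd-2 mutants, where defective rings can still hold dorsal and ventral nuclei, although how commonly remains unclear. Those embryos call for membrane outlines.

The class, however, has uncompressed wild-type embryos, and in their int2, int3 and int4 rings, dorsal and ventral nuclei do accompany rotation. The requirement is met, and no extra label is needed.

The usual rule follows. Have the students find the dorsal side, identify each ring's pair of nuclei, view the pair transversely, and enter yes when one lies dorsal and the other ventral.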